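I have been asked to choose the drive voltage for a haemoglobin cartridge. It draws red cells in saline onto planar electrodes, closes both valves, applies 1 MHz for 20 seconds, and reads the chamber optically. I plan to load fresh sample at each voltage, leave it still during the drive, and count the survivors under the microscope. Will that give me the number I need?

My counts will come from cells lying at rest over the electrodes. Such counts can undersell a continuous-flow chip, since stationary red cells can survive on electrode centres where passing cells would lyse, though the evidence is scant.

This cartridge closes its valves before the power comes on, so the cells are stationary in real use too. Any that survive in my test are a real failure of the cartridge. I will run the still-sample series as planned, watch the temperature, and choose a voltage that clears the whole chamber, electrode centres included.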